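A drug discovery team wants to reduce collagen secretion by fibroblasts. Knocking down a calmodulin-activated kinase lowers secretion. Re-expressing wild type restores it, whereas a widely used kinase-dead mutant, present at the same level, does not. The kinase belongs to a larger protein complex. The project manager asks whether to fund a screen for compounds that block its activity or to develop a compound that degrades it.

**1. Do these data justify the activity screen?**

They do not yet justify it. The screen assumes that secretion needs catalysis, but the substitution might also disrupt the complex. Equal abundance and wide use cannot exclude that, and another active-site mutant could share the problem.

**2. What should the team do before choosing?**

It should inactivate the kinase by independent mechanisms. The key addition is a single substitution at a calmodulin contact outside the catalytic domain, chosen to block activation without releasing autoinhibition. A fragment lacking the catalytic domain, with the interaction region whole, supplies another route. The team should express all variants at matched levels in depleted fibroblasts and measure kinase activity and secretion for each.

**3. Which outcomes should direct the money?**

Rescue by even one verified inactive variant favors degradation, because an inhibited protein could still support secretion. Weak residual activity must be checked first, ideally backed by fragment rescue in knockout cells. If all the distinct inactive variants fail, the screen becomes a better bet, although catalytic dependence remains unproven.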